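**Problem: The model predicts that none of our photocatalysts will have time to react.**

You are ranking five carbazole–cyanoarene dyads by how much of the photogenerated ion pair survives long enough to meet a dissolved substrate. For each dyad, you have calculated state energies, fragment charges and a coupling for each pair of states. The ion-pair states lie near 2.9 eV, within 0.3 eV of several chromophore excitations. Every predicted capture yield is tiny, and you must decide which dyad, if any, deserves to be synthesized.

**Fix:** Recompute the recombination couplings by multistate fragment charge difference, treating the ground state together with the crowded excited states, before rejecting any candidate.

**Reason:** Capture competes with recombination, whose rate scales as the coupling squared. A pairwise calculation multiplies the off-diagonal charge difference by the energy gap, so slight contamination from nearby excitations becomes a large false coupling across 2.9 eV. An overestimate of 30- to 100-fold is possible, making a channel roughly a thousand to ten thousand times too fast. Other channels may be untouched, so the ranking can change too. Charge-transfer purity does not reliably identify the affected states. Separation couplings usually stay within a factor of three either way.

**Procedure for each dyad:**

1. Obtain the excited states with an optimally tuned range-separated functional.
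2. Assemble the complete donor-minus-acceptor charge matrix, covering the ground state and all low-lying local and charge-transfer states, whether bright or dark.
3. Diagonalize it. Assign eigenvectors with eigenvalues near 0 to the neutral block and those near ±2 to charge-transfer blocks.
4. Express the adiabatic Hamiltonian in this basis and rediagonalize each block. Take the couplings from the elements connecting blocks.
5. Extend the state list until the couplings converge, particularly those to the ground state.
6. Calculate driving forces at relaxed geometries with state-specific solvation. Linear response can leave ion pairs several tenths of an electronvolt too high.
7. Put Marcus–Levich–Jortner rates for all channels into a kinetic model with internal conversion and substrate capture, then rank the yields again. These rates assume localized, weakly coupled states.

**Verification:** Support for this effect is limited and varies among groups, so compare old and new couplings for each dyad and apply no blanket correction. Check a measured lifetime for a related compound if one exists, remembering that errors in driving force or reorganization energy can also shift it greatly.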